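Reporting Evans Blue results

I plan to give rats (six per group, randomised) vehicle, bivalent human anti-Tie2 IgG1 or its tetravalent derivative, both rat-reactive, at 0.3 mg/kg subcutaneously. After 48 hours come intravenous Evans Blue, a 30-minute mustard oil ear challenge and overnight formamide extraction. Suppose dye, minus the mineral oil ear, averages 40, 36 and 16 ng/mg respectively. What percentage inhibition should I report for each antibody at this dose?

I picture each antibody draining from the injection site through the lymphatics over a day or two, reaching the blood and meeting Tie2 on the endothelium. The tetravalent molecule can cluster receptors and tighten junctions, which a bivalent one generally does less well. When mustard oil arrives, dye-bound albumin escapes through whatever gaps open over those 30 minutes, and the formamide later recovers it.

Could the bivalent antibody have gone before the challenge? An IgG1 is recycled by rat FcRn and normally lasts for days, and 48 hours is too early for much of an anti-drug response. Binding to Tie2 could speed clearance at this low dose, but the tetravalent molecule faces the same sink, and I see no reason for the conventional IgG to fare much worse. Even unequal exposure would change only my explanation of the difference, since inhibition at a given administered dose already includes absorption and clearance.

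The mineral oil background has been subtracted, so I would report 10% inhibition for the bivalent antibody, (40 − 36)/40, and 60% for the tetravalent, (40 − 16)/40, at 48 hours after 0.3 mg/kg subcutaneously. The 10% may well be indistinguishable from vehicle.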